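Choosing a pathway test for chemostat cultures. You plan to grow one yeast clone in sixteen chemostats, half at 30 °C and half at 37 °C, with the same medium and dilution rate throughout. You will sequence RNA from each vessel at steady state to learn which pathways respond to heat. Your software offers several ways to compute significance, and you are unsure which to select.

Estimate the median dispersion in edgeR before selecting anything. Eight vessels per group would seem to justify sample-permuting gene set enrichment analysis (GSEA), but in simulated RNA-seq with dispersions up to 0.01, it declares many sets enriched when they are not, even with plentiful replicates. Whether real yeast cultures suffer likewise is unknown, though tightly controlled clones may vary little enough to warrant a look.

If the median is 0.01 or lower, default to preranked GSEA with unweighted scoring. This shuffles genes, so co-regulated groups such as ribosomal protein genes are liable to look too significant. Back up key sets with camera, which takes correlation into account.

If the median is close to 0.3, permute samples as usual.

For anything between, build about 100 random sets from your expressed genes, with sizes matching your pathways. Put them through the sample-permuting analysis, and redraw them a few times. Keep sample permutation if hardly any pass a false discovery rate of 0.05, and move to unweighted preranked GSEA plus camera if many pass.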